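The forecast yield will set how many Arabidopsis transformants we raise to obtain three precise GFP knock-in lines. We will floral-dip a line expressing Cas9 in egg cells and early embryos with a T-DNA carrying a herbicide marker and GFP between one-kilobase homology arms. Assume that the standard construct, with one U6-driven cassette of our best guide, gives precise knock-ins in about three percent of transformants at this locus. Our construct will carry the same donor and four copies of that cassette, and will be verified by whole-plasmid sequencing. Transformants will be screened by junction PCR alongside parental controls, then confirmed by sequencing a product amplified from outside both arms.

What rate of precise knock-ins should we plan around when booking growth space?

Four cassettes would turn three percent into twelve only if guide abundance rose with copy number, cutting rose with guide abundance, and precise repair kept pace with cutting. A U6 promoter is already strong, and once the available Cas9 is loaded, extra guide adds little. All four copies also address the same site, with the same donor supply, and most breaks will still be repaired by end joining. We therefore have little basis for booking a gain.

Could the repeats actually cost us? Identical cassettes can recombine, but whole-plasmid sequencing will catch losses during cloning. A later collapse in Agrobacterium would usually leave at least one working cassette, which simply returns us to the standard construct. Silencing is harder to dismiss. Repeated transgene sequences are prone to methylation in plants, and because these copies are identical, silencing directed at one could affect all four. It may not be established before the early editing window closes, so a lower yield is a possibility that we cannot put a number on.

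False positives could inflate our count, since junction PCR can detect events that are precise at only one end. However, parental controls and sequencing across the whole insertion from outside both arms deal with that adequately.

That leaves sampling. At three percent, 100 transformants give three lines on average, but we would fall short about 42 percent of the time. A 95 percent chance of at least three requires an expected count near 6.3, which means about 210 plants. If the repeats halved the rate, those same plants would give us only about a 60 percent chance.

Is halving the worst we should allow for, and would we be safe if all four copies stayed active? The construct map cannot answer that, and what follows comes only from experimental findings on such constructs. Repeated U6 promoters generally seem to escape silencing. Even so, adding cassettes to an already efficient guide can reduce precise knock-ins severalfold, for reasons that remain unsettled. Junction positives tend to stay common, so our first screen could look healthy and the shortage would emerge only at confirmation. Support for this is limited and other laboratories only partly agree, so we would have to test whether it applies here. At half a percent, we would need about 1,260 plants.

The sounder plan is to return to one cassette and book about 210 transformants at its three percent rate, which we can trust reasonably well. Four copies might deliver well under one percent. Before relying on that version, we should dip it beside the standard construct and compare the rates confirmed from outside both arms.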